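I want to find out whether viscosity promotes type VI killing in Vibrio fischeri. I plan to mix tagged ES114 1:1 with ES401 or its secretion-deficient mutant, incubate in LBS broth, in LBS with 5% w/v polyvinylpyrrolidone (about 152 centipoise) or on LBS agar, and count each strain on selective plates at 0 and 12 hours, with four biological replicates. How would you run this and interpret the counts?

Run it as planned, and measure killing by comparing ES114 recovery with wild-type ES401 against its recovery with the mutant in each medium. I would expect little difference in plain broth and a large deficit, probably orders of magnitude, on agar. If thickened broth also gives a large deficit, it promotes type VI killing.

Match the starting densities, keep temperature and shaking the same for both liquids, and spot the same mixtures on agar. At 12 hours, resuspend each whole spot in a fixed volume. Use wide-bore or positive-displacement tips for the viscous samples, and mix the first dilution thoroughly. Analyse log-transformed counts across the four replicates, testing for an interaction between medium and ES401 genotype. A fall in ES114 below its starting count shows net death directly, and the ES401 counts confirm that both competitors grew comparably.

You might wonder whether the polyvinylpyrrolidone feeds or inhibits the cells. It is a largely inert synthetic polymer that Vibrio is not expected to digest, and LBS is already rich in nutrients. More decisively, the wild-type and mutant mixtures contain the same amount, so a general effect on growth shifts both and drops out of the comparison. It would not produce a large loss of ES114 only when the neighbour has a working secretion system. Such a loss means that the thickened medium supports killing, plausibly by switching on the apparatus and keeping cells in contact long enough to use it.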